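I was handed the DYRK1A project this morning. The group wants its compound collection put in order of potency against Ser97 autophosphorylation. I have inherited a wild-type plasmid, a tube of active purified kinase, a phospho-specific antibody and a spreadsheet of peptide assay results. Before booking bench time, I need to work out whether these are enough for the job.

What I need most is protein whose Ser97 is still unmodified but can react. The tube won't provide that. This site is phosphorylated during folding, so stripping mature enzyme would leave me a blank that stays blank. The spreadsheet won't do either, since peptide assays can miss compounds selective for the folding intermediate.

Could I just express wild type cold? That lowers the baseline, but ATP still won't raise it, apparently because activation-loop tyrosine phosphorylation has to come first. So I need cold and a phosphomimetic together. I'll make Y319E, with Y319D as a backup, and leave Tyr321 alone because its acidic mutants aggregate.

I'll induce E. coli carrying a cold-shock construct with 1 mM IPTG for 24 hours at 6 °C, then purify cold without phosphatase. My first blot will compare mutant and wild type after two hours at 37 °C with and without 100 µM ATP. If only the mutant gains p-Ser97, I can start titrating compounds. It is probably a partial model, so I'll recheck hits by adding them before cell-free translation of wild type.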